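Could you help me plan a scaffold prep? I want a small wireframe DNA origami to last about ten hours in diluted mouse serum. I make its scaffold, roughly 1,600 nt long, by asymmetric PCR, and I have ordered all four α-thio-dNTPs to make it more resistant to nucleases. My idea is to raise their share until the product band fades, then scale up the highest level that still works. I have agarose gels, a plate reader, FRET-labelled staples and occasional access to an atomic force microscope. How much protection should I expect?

Start by replacing just 20% of each dNTP. In small wireframe origami, scaffold made with 35% or more can fold less efficiently and survive serum less well, even though the PCR still works. Misfolding is a likely reason for the poorer survival, but weaker particles may instead come apart in low magnesium. Your product band cannot reveal either problem.

At 20%, the intact fraction after ten hours can be roughly double that with unmodified scaffold, at little to moderate cost in yield. You may still lose nearly half the particles. That benefit is known for a pentagonal bipyramid in 20% mouse serum, judged by FRET at the labelled sites, so your design's best level could differ.

1. Set up asymmetric PCR on your template with 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄, 200 µM total dNTPs including the analogues, and 1.25 U AccuStart Taq HiFi per 50 µL.
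2. Make three versions, replacing 0%, 20% and 35% of each dNTP. Skip 10%, which may give little protection.
3. Gel-purify each scaffold and anneal it overnight with a tenfold staple excess in TAE with 12 mM MgCl₂. Doubling the staples does not visibly improve folding at 20% or 35%.
4. Compare folding on a gel and, when you can, by atomic force microscopy.
5. Incubate replicates for ten hours in your serum and in matched nuclease-free buffer. The buffer shows whether particles fall apart without nucleases.
6. Measure the intact band, or follow FRET with donor-only controls and a final DNase digestion.

If the unmodified particle already lasts long enough, keep it. If 20% misfolds or falls apart in buffer, try about 15% or adjust the magnesium and annealing. If no level protects enough, try a coating, crosslinking or protected staples. Otherwise, scale up 20%, going higher only if those particles both fold well and last longer.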